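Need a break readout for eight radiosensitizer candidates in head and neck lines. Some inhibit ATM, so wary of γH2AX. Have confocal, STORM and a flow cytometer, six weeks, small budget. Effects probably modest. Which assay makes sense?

I'd use the cytokinesis-block micronucleus assay, then confirm the best two or three compounds by clonogenic survival. Micronuclei report unrepaired or misrepaired breaks without relying on ATM signalling, and the assay is cheap and sensitive at clinical doses.

Start with two lines. Add each drug an hour before 0 or 2 Gy, at a concentration with little toxicity alone. Add cytochalasin B after irradiation, usually at 3 to 6 µg/mL, and fix after about 1.5 to 2 doubling times. Stain with DAPI and a cytoplasmic marker, then score 1,000 binucleate cells per condition, blinded, using tiled confocal images.

Include vehicle, drug-only and a known ATM or DNA-PK inhibitor as controls. Run three independent experiments and treat those as your replicates, subtracting the drug-only effect. Record the binucleate fraction too, because a compound that arrests cells can look falsely inactive, while checkpoint inhibitors can raise micronuclei without impairing repair.

The alternatives suit narrower questions:

- The neutral comet assay is best if you must measure physical breaks, or if a drug stops division. It needs around 20 Gy and a repair time course, such as 0, 1, 4 and 24 hours, and can miss modest effects.
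- Residual γH2AX or 53BP1 foci at 24 hours are useful for compounds that spare ATM. ATM inhibition can distort both, so 53BP1 doesn't solve your problem.
- Flow cytometry is best used for cell cycle profiles to help interpret the hits.

I'd skip TUNEL and STORM, since TUNEL mostly reports dying cells and STORM is too slow for this comparison.

Spend week one on drug toxicity and a 0 to 4 Gy pilot, choosing a dose where micronuclei are still rising. Screen in weeks two and three, leaving three weeks for clonogenics at 0, 2, 4 and 6 Gy. Check plating efficiency in week one as well, because some head and neck lines form colonies poorly and each round takes 10 to 14 days.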